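A worm geneticist would naturally assume that a neuronal promoter confines gene silencing to neurons. Yet transgenes driven by one such promoter, rab-3, can switch on in the ageing intestine, so a lifespan effect assigned to nerves may belong to the gut.

Immunologists similarly trust antibody against Ly6G to remove only neutrophils. In allergically inflamed mouse lungs, however, many eosinophils carry Ly6G and can vanish too, probably by direct depletion. Both tools lose their selectivity when the animal's state changes.

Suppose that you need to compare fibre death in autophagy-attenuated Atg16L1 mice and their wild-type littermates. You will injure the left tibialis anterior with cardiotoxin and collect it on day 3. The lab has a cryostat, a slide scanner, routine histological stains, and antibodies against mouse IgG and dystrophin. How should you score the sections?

Either antibody would offer a one-marker definition of death in animals whose state is altered, which is when other cells may acquire a marker. Reduced autophagy corresponds to ageing or inflammation, and living, permeable fibres to the gut cells or eosinophils. Including them would inflate mutant necrosis.

Limited evidence indicates that fibres across most of an injured mutant muscle can take up IgG and internalise dystrophin, for unknown reasons, yet apparently recover. Unlike eosinophils, they differ from the intended cells in fate, so identification needs a follow-up.

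1. Collect at day 3 and around day 6, with uninjured controls to set each genotype's IgG threshold and normal fibre size.
2. Image whole sections stained for IgG, nuclei and basal lamina, with adjacent H&E.
3. Working blind, score positive fibres as necrotic when infiltrating cells surround or invade them. These are typically small or irregular.
4. Score positive fibres with normal size and shape, peripheral nuclei and no infiltrate as leaky.
5. At day 6, check whether that region holds full-sized, IgG-negative survivors or small, centrally nucleated replacements expressing embryonic myosin.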